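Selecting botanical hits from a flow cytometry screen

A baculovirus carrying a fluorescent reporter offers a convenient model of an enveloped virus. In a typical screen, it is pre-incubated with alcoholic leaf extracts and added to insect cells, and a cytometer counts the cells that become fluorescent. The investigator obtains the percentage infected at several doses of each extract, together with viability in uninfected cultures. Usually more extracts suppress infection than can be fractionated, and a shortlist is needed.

Base the shortlist on inhibition beyond that expected from each extract's pheophorbide A. This widespread product of chlorophyll breakdown can be antiviral at tens of nanograms per millilitre, even when incubation is dark. A component too scarce to appear among the main peaks can thus produce the whole response, whatever instrument records it. Raw rankings overrate such samples, while excluding all that contain the pigment sacrifices useful ones.

**Calibrate.** Determine the pigment's mass fraction in every extract by HPLC at 650 nm with an authentic standard. Express protection as one minus the ratio of treated to vehicle-control infection. Assay pure pigment with the same virus, cells and illumination on three independent occasions, using up to twenty concentrations clustered around the transition. Fit P(c) = c^h / (EC50^h + c^h), where EC50 is the midpoint and h the slope. Literature values are a poor replacement for this curve.

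**Compare.** Calculate c as extract dose multiplied by mass fraction, and excess as measured protection minus P(c). Work within a dose-dependent, non-toxic range, as judged by the uninfected cultures, preferably at the lowest strongly protective dose. Predictions near 100% require further dilution because they mask additional inhibitors.

**Select.** Derive noise from the controls, taking about ten percentage points initially. Require protection above 80% and a positive excess that is significant once errors in measurement and prediction are combined. With negligible pigment, the benchmark is zero plus noise. Order surplus hits by excess and resolve ties in favour of the lower effective dose.

**Follow up.** Partition the leaders between ethyl acetate and water and then fractionate, repeating the comparison each time because the pigment distributes unevenly. Seek LC-MS features enriched in fractions with excess over their inactive neighbours, and assay the pure compounds.

Unexplained activity may arise from tannins, other chlorophyll derivatives or synergy, and the procedure has not been shown to yield new antivirals. Support is narrow and results between laboratories are mixed. Readers should check that the pigment inhibits their reporter virus at the concentrations their extracts supply.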